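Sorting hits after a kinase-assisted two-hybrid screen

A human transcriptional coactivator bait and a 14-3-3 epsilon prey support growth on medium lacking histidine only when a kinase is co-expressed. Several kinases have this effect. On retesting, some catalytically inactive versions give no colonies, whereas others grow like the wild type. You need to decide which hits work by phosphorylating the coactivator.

Possible cause: An inactive kinase may still connect bait and prey physically. If that connection is enough for growth, any additional effect of phosphorylation is invisible, so rejecting these hits can lose real candidates.

Action: Label them "phosphorylation undetermined" and keep them. Remove only irreproducible hits and those that grow with empty prey vector. Co-immunoprecipitation of kinase with prey can support bridging, but cannot exclude catalysis.

Classify every retained hit in mammalian cells. Transfect the bait alongside wild-type kinase, inactive kinase or vector, and verify comparable expression. Measure phosphoprotein stain per unit of total protein in the immunoprecipitated bait, then the fraction of input bait recovered on immobilized recombinant 14-3-3. Accept a candidate when the wild type exceeds both controls in both assays by more than the spread between replicates. Follow with a functional titration of both forms, using the yeast result only to set the order.

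Limits: Score a negative as "not detected", since staining can overlook a single site. The frequency of masking is unknown, and passing these overexpression tests does not prove direct phosphorylation.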